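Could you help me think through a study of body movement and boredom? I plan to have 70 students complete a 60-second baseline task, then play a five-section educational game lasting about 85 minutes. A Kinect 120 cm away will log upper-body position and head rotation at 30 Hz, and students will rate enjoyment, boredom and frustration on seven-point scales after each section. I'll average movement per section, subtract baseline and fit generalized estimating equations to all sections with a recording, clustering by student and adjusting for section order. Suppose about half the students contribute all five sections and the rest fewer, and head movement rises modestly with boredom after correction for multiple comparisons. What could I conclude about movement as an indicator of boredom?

The Kinect infers head angle from a fitted face model, so its output reflects tracking noise as well as motion. A hand supporting a bored student's chin could add jitter, although such errors often appear as recognisable jumps or tracking failures. Restlessness and boredom also both grow over 85 minutes, but adjusting for section order should remove most of that shared drift.

The missing sections matter because ordinary generalized estimating equations assume that gaps are unrelated to the outcome, given the covariates. If movement and boredom were unrelated, a positive slope would require selective loss of bored, still students or engaged, active ones. Slumping out of view could do this, but the more obvious losses, through vigorous fidgeting or restless students quitting, would tend to weaken the slope. Equipment failures would mainly cost precision. With half the students incomplete, the slope's size is uncertain, but an entirely manufactured association is less likely. Comparing ratings for recorded and unrecorded sections would help check this.

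The supported conclusion is that head movement is a modest correlate of reported boredom in the recorded sections of this game. Using it to detect an individual's boredom would require a within-student association, separation from frustration and successful prediction in new students.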